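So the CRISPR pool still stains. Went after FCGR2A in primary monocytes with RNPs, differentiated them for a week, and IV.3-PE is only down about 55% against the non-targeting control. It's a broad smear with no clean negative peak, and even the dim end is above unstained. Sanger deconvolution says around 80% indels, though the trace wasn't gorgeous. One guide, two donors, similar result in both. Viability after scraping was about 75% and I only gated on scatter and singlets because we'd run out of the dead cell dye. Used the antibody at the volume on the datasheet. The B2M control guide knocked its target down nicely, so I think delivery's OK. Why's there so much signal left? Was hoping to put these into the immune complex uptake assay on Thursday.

My best bet is that background staining is hiding a decent knockout, since even your dimmest cells sit above unstained.

1. Dead cells, excess antibody and binding to other Fc receptors all lift the negatives. Add a viability dye (borrowed DAPI will do on unfixed cells), block with 10% human serum for 15 minutes (check it doesn't dim your control cells), and titrate IV.3 down. Lifting with cold PBS/EDTA should improve viability.
2. Some cells still make receptor. With 80% indels, perhaps only two thirds have both alleles edited, and in-frame changes may preserve the epitope. Resequence with primers that exclude FCGR2B and FCGR2C, and check the frameshift fraction.
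3. Near saturation, IV.3 can also bind macrophage CD32b, despite Fc block. This varies between labs, so check whether 15 minutes on ice with unlabelled aglycosylated anti-CD32b (2B6, 10 µg/mL) before staining lowers the residual signal.
4. Old protein may linger in these nondividing cells. If so, staining should fall with a few more days of culture.

Before Thursday, stain knockout and control cells with blocking, dye and four twofold antibody dilutions, alongside a sample preincubated with excess unlabelled IV.3. If a negative peak appears and matches that sample, go ahead. If the smear stays above it even with 2B6, it's probably real CD32a, and I'd use two or three guides together next time.

You can still run Thursday's assay as a partial knockout, with IV.3 Fab blockade of control cells for comparison. Keep the serum block and 2B6 out of the uptake wells, because both compete with your complexes.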